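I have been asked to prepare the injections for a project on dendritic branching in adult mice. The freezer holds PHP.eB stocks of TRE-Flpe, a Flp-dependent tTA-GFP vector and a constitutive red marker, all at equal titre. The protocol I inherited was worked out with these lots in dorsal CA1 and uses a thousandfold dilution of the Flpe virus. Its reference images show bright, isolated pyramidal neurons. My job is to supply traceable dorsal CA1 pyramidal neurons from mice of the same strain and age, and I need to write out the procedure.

The target is dorsal CA1, the very population for which this protocol was developed. That matters because labelling begins only when leaky Flpe recombines the amplifier and starts tTA feedback, and the ease of that step differs between cell types. If I were moving to Purkinje cells, I would need roughly 30–300 times more driver and a pilot around 1:30. Here the cells and stocks are unchanged, so I will follow the protocol as written.

First, I will dilute the TRE-Flpe driver a thousandfold in three tenfold steps, mixing well each time to avoid pipetting a tiny volume.

Second, I will combine 3 µl of undiluted amplifier, 1 µl of diluted driver and 1 µl of twofold-diluted marker. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). The titres cancel, leaving (1 ÷ 1,000) ÷ 3, or 1:3,000. This sits within the usual CA1 range of 1:10,000 to 1:1,000, and the amplifier makes up 60% of the mixture.

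Third, I will inject about 250 nl at the established coordinates and wait three weeks. I will keep that interval the same for every mouse.

Fourth, I will cut sections and examine native fluorescence. The red marker will tell me whether each injection reached the pyramidal layer, and I will record the fraction of red pyramidal cells that are green. I expect a small minority. Weak red in an individual mouse would send me to check that injection.

Finally, I will trace healthy, separable neurons slightly away from the injection centre, where labelling is densest, and exclude arbors that are badly truncated by sectioning.

Nothing here justifies spending animals on a new ratio series. I can book the surgeries with the existing recipe.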